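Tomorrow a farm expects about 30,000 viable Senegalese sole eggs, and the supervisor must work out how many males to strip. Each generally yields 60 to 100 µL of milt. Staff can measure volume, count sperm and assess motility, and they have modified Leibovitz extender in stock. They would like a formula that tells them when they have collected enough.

Start with what a male releases. A milt volume M with concentration C and motile fraction p contains MCp useful sperm.

In sole, stripping almost inevitably releases urine too. The resulting shift in osmolality and pH appears to set sperm swimming before they are needed. After t minutes undiluted, only a fraction s(t) of the useful sperm remains, leaving MCp × s(t).

Rejecting contaminated drops reduces M without ensuring that the rest is clean. Collecting dry and measuring first increases t, and a few minutes are enough to reduce both motility and storage life. To preserve M while minimising t, every drop must enter extender as it leaves the fish. The procedure follows from this.

1. Choose a preload P of four times the low estimate of M, here 240 µL. Position it at the syringe tip and record it before handling the male.
2. Gently and repeatedly massage the testes, then work along the ducts to the pore. Draw in everything from the first drop onwards, with any urine, and mix gently.
3. Read the total T, by pipette if the yield is tiny. Since M = T − P, measuring late loses no information.
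4. Add 4M − P of extender to reach a diluted volume V = 5M. If the extender already exceeds 4M, add none and record the dilution V/M.
5. Keep the tube over ice, then at 4°C.
6. Count the diluted concentration c. Obtain the motile fraction f from three activations of 1 µL in about 20 µL of seawater, each read at 30 seconds. Exclude nearly motionless samples.

Each male contributes Vcf. Allowing roughly 1,600 motile sperm per viable egg, continue until:

ΣVcf ≥ 1,600 × 30,000 = 48 million.

This allowance is thinly supported and applies to fresh gametes, so verify fertilisation in an egg subsample. Because f still falls within six hours, collect close to spawning and remeasure any stored sample.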